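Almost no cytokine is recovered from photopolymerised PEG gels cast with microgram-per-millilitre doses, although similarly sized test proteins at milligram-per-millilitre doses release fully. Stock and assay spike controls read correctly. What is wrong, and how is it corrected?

The likeliest cause is radical damage during curing, so load the cytokine afterwards. Radicals probably oxidise or couple a limited amount of protein to the network, a negligible fraction at milligram doses but nearly all of a microgram dose. Adsorption to moulds and tubes is the next suspect. Full release of similarly sized proteins argues against a tight mesh.

To distinguish them, take the cytokine at its working concentration through the same plasticware and incubation in buffer with initiator, with and without light, and with and without albumin. Loss only after illumination indicates photochemical damage, while loss in the dark indicates adsorption. Include uncured complete premix to catch precipitation by PEG or reaction with its end groups.

Cure blank gels, wash for several days and sterilise. Soak each in five volumes of cytokine, starting near 2 µg/mL, for 24 hours at 37 °C, and assay what remains to estimate uptake. Plain PEG releases most of its load within days. For positively charged cytokines such as IL-4, copolymerising 5% w/v 3-sulfopropyl acrylate potassium salt can extend this to weeks. Use low-bind plastics and 0.1% BSA in the release buffer too.

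If you must encapsulate, cut initiator and exposure to the minimum that gels reliably, starting near 0.05% LAP at 405 nm, or try thiol-norbornene PEG, which needs fewer radicals. Albumin at 1 to 10 mg/mL limits adsorption, but may itself crosslink and trap cytokine, so compare recovery with and without it. Recheck swelling because additives can alter the cure.

Confirm the result with a bioassay, since immunoreactive protein is not necessarily active.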